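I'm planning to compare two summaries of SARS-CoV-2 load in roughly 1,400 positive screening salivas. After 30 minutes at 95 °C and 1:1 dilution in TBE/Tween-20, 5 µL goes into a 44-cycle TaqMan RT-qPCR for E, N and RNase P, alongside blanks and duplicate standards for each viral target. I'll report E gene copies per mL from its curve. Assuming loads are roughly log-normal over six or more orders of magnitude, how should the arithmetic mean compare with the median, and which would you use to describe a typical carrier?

About 1,400 normally distributed log loads should span roughly 6.5 standard deviations, so a range of six to ten orders of magnitude implies a standard deviation near 1 to 1.5 log₁₀ units. For a log-normal distribution, the mean divided by the median is exp(σ²/2), with σ in natural logs. This gives roughly 14 to 400, although the observed ratio will depend heavily on the highest few samples.

Primer efficiency could distort the loads, since amplification of 1.9-fold rather than twofold accumulates to almost a threefold difference over 20 cycles. However, the E standard curve accounts for that primer set's efficiency, and residual errors of a few-fold are small against a millionfold spread. They could swap neighbouring samples but would not erase the skew, and N provides a check for occasional primer mismatches. Reagent exhaustion is similarly unimportant because thresholds are crossed before the plateau.

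The arithmetic mean should therefore far exceed the median, probably by tens to hundreds of times, with most carriers falling below it. The median, reported with its interquartile range, best describes a typical detected carrier, and the geometric mean should be similar. The arithmetic mean is useful for describing total viral burden.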